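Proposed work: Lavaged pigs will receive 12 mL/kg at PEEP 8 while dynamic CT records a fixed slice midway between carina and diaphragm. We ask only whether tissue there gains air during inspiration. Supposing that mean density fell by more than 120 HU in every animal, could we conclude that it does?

Reviewer's comment: The slice will hold somewhat different tissue at each end of the breath, and changing membership can pass for real change. Pooled lung-function references, for instance, probably bend with age partly because the ancestry mix changes with age.

To mislead you, however, the exchange must be large enough to reverse your answer. Pig lung here can grow denser towards the hila by about 3 HU/mm, so inspiration imports denser tissue and masks roughly 5–15 HU of the fall. Other laboratories' findings are mixed, and anyone wanting the exact tissue change should check the gradient. But a bias of that order, in either direction, cannot account for 120 HU.

The conclusion would stand. Run the single slice as planned, exclude large vessels and bronchi consistently, and subtract expiratory from inspiratory density. Report that the tissue gains air, giving the fixed-plane fall as probably conservative.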